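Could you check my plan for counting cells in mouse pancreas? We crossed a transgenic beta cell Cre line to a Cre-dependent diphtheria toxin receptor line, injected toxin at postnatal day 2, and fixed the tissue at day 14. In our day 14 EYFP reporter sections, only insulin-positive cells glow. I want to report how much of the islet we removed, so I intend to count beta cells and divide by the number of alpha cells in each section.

Your reporter sections are twelve days older than your injection. Although recombination is permanent, fluorescence can fade, and very little receptor is enough to kill. Alpha cells that are dark at day 14 may still have been targets, which would shrink your denominator. Image undosed reporter pups at day 2, treating any faint population as vulnerable. Then stain dosed pancreases for dying cells every day through day 14, because a delayed wave can be cleared before you look. Count each cell type separately against toxin-treated Cre-negative littermates.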